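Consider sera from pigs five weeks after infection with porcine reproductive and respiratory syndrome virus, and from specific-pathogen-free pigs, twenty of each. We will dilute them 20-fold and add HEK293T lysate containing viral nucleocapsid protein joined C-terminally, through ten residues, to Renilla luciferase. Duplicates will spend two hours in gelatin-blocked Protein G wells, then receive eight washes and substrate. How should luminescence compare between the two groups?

Protein G captures pig IgG by its Fc region, whatever its specificity. Luciferase survives the washes only if a captured antibody holds the nucleocapsid attached to it, so light output reports anti-nucleocapsid IgG. Nucleocapsid is abundant and strongly immunogenic in this infection, and IgG against it is well established by five weeks.

Could the luciferase hide the epitopes or misfold the antigen? It might disturb a site near the C-terminal junction, but the sera are polyclonal and recognise several linear and conformational sites across the protein. Nearly all would have to be lost to erase the difference, which is unlikely with an end-on fusion, a ten-residue spacer and folding in mammalian cells. Losing one site would only trim the signal.

The infected pigs' sera should therefore give much more luminescence, as a rough estimate ten to a hundred times background or more, varying with each animal's titre. The specific-pathogen-free sera should cluster near background, with little or no overlap between the two groups of twenty.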